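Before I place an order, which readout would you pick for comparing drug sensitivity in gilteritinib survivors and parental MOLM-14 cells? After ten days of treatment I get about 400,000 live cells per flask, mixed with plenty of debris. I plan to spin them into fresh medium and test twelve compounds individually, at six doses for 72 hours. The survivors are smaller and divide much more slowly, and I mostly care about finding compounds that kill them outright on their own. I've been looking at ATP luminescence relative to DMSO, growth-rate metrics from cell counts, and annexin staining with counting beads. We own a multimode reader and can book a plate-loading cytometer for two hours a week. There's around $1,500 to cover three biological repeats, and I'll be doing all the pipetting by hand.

Order annexin V, a viability dye and counting beads. You want evidence of killing, and this gives both death and absolute live counts. ATP relative to DMSO mixes arrest with death and makes slow dividers look resistant, while growth-rate metrics become unstable when controls barely grow.

Cytometer time is your main constraint. Twelve compounds at six doses, plus controls, take about 84 wells per population. Seed 4,000 live cells in 100 µL in round-bottom 96-well plates, using single wells across three biological repeats. That needs 336,000 survivors, so grow two flasks. At 30 seconds per well, both plates take 84 minutes, but time a trial plate including mixing and rinses.

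Spin at 150 g for five minutes before plating to reduce debris. At 72 hours, add stain and beads together by multichannel, bringing calcium to about 2.5 mM, and read without washing. Titrated annexin should keep you within budget, but price the beads first.

Include DMSO, a staurosporine control and a day-zero sample, which also measures carried-over corpses. Call hits where live counts fall below both day zero and DMSO, with increased annexin staining. Keep scatter gates wide enough for the small survivors.

FLT3 might stay inhibited in fresh medium, making an apparent single agent effectively a combination. Before claiming hits kill alone, use extra flasks to blot phospho-FLT3 and total FLT3 at 0, 24 and 72 hours after washout, against parental and on-drug cells. Retest hits with and without gilteritinib as soon as phosphorylation recovers, checking that tolerance hasn't faded.

Day zero falls outside your weekly slot, so borrow ten minutes or count manually. If acquisition proves too slow, screen by ATP against day zero and confirm hits by flow.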